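An electron microscopist would naturally assume that a faint diffraction line from motor proteins means few motors on the microtubule. But the line comes from regular spacing. A mutant that coats the filament and wobbles can give as little signal as one that binds sparsely.

An immunologist counting macrophages inside an infected zebrafish ear faces a similar trap. In four-day larvae, for reasons unknown, recruited cells tend to gather outside it. Each score has an unstated condition: the motors must also hold still, and the cells must also enter.

Exercise.

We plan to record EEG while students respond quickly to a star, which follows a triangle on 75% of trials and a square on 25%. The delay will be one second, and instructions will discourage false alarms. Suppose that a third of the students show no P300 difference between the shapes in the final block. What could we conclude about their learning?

Solution. This score may also carry a second condition, and anyone who fails it will look negative. Learning is the counterpart of binding or recruitment, while preparing to respond is the counterpart of holding still or entering. Students wary of false alarms may know the odds and simply wait. Since the enhancement probably follows preparation, calling them non-learners could undercount learning.

Not every laboratory finds this dependence, so check it before concluding anything. Ask students to report the odds, and analyse those who can separately. Compare triangle and square trials matched within students for response time, at tolerances of 5, 10 and 15 ms. Then compare the fastest and slowest thirds of triangle trials. If matching removes the group's effect and the speed split reproduces it, interpret the P300 as cue use, and let the reports establish who learned.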